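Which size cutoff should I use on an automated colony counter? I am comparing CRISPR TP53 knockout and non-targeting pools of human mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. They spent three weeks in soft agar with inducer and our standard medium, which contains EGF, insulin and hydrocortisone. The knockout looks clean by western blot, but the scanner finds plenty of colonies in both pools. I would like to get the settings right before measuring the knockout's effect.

Best answer: If those are real colonies under the microscope, change the feeding before you change the cutoff. Uninterrupted EGF, insulin and hydrocortisone can let these cells grow in agar despite functional p53, leaving little difference for any scanner to find.

Replate from uninduced cultures, washing the cells in supplement-free medium. Put inducer in both agar layers and the liquid on top, but keep all three supplements out until day 3. Then resume complete medium with fresh inducer every two to three days, using equal volumes, and scan at about three weeks. That early gap should suppress the controls far more than the knockouts.

Support for this comes from knockdown in a single mammary system, so test your pools with and without the gap, alongside uninduced wells, using one fixed cutoff. If the controls remain crowded, look for pituitary extract or serum and try a longer gap. If both pools fail, check viability and shorten it. State the deprivation when reporting, because the counts may reflect stress tolerance as well as anchorage independence.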